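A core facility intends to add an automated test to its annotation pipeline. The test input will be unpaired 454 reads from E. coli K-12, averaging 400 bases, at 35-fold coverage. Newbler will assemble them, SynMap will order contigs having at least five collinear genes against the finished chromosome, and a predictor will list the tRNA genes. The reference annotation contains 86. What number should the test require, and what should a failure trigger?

Most people would require something close to 86 and add reads if the test failed. Yet this pipeline delivers about 46, and does so from 10-fold to about 50-fold coverage. A useful test has to follow from how the final number is produced.

Three operations stand between the annotation and that number: prediction, assembly and ordering. Each can be isolated by changing one thing at a time.

1. Let A be the annotated count, 86. Run the predictor on the finished chromosome to obtain R. No draft is involved, so A − R is a difference in prediction.
2. With the settings unchanged, scan all contigs, including unplaced ones, to obtain C. Then R − C is the net loss in assembly.
3. Scan the ordered sequence to obtain S. Then C − S is the net loss in ordering.

The terms add up to the whole deficit:

A − S = (A − R) + (R − C) + (C − S).

Totals cannot tell which genes are gone, and one collapsed copy can match several loci. The next steps therefore matter most.

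4. Align the draft to the reference and make one row per locus, recording its presence in each scan and its position relative to contig ends.
5. Classify the absences. In these drafts nearly all belong at breaks, about two thirds in tandem tRNA clusters and a quarter in rRNA operons. An isolated gene missing away from a break departs from that pattern and deserves attention.
6. Search the raw reads for any gene before labelling it deleted.

Since S barely responds to depth, it cannot certify coverage either. Contig number does respond, being roughly twice as high at 10-fold as on the plateau reached by about 20-fold, so it gets its own check.

Set the test at 46, give or take a few, refine that with trusted assemblies processed identically, and make a failure trigger inspection of the locus table.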